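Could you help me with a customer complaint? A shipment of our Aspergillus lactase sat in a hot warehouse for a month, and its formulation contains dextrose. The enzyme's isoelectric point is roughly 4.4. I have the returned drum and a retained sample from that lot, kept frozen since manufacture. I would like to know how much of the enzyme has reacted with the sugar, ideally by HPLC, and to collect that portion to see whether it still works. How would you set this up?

Use a boronate column, which holds sugar adducts through their diols, and give most of your attention to the loading salt. Standard recipes call for 250 mm ammonium acetate, sometimes with magnesium chloride. With a protein as acidic as yours, they can make unglycated molecules stick, so even a sound lot could look damaged.

First, clean up both samples by size exclusion, since dextrose and other small components interfere.

Make buffer A from 7.71 g/L ammonium acetate (100 mM), brought to pH 8.6 with NaOH. Leave out magnesium and any other salt. Buffer B is A containing 72.9 g/L sorbitol (400 mM).

On a TSKgel Boronate-5PW (7.5 × 75 mm), pump 0.8 mL/min at 40 °C. Give it A for 6 minutes, B for 10 and 100 mM acetic acid for 5, then equilibrate in A again.

Next, run replicates of both samples above and below 100 mM ammonium acetate. Push the retained sample's binding down as far as you can before the replicates start disagreeing. Do this even if your first traces look good, because the recipe rests on a single enzyme and column type. Also try stronger sorbitol. If the peak grows, you were leaving protein behind.

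Integrate at 280 nm after subtracting a blank, and divide the bound area by the sum of bound and flow-through areas. Quote this apparent glycated fraction for both samples.

Get intact masses on both peaks, bearing in mind that native glycans may complicate binding and spectra. Reconsider the salt only if plenty of protein with extra 162 Da adducts passes through. Look for unglycated material in the bound peak too. Heat can create variants that bind, such as one 18 Da lighter, and subtracting the retained sample won't remove them.

For your activity assay, add acetic acid as each fraction emerges. Don't load in acid to protect the enzyme, as binding can vanish below pH 6.5.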